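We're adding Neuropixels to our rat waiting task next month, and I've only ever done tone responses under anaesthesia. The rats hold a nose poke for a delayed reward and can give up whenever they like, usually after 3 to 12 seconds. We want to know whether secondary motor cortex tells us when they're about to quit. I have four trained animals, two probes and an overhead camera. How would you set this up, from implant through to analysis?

I'd implant two rats with one probe each in recoverable mounts, then reuse the probes in the others.

- Rehearse with a dummy probe and an experienced chronic surgeon. Target roughly AP +2 to +4, ML 1.3 mm, insert at about 5 µm/s, ground to a skull screw and allow a week's recovery.
- Counterbalance the tether, and record poke, reward and camera pulses alongside the spikes.
- Sort with Kilosort and track posture with DeepLabCut.
- In 200 ms bins throughout every wait, predict quitting within the next second by logistic regression, censoring rewarded trials at reward delivery.
- Don't read lead time from quit-aligned plots. They select fluctuations that ended in quitting, so slow activity alone can produce a ramp. Compare any ramp with simulations matching your activity's timescale and quit rate.

The key test is whether past spikes improve held-out prediction beyond elapsed time and posture, since both can mimic a quitting signal. Start tether habituation now, because it can change waiting times.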